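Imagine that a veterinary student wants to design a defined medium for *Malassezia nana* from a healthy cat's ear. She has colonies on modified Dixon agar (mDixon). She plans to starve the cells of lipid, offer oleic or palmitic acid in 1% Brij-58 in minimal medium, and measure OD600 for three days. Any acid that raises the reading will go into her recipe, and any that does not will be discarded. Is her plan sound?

**1. Could her rule select the wrong ingredients?**

Yes, in both directions. In minimal medium, starved *M. furfur* and *M. pachydermatis* can fail to grow on usable acids in Brij-58, although evidence is thin beyond *M. furfur* on oleic acid. The cause is unknown. Tergitol NP-40 supports their growth with either acid but not by itself. For *M. nana*, a false negative in Brij is a risk, and Tergitol is the first carrier to try. Conversely, a small rise may come from carried-over lipid or aggregated palmitic acid.

**2. How should she run the assay?**

She should test each acid at 1 mM in 1% Tergitol and check the carrier on the same plate. The starvation and stock recipes below are workable, though not proven improvements.

1. Suspend colonies in water without Tween, which contains mixed fatty acids.
2. Starve about 5 million cells/ml for three days at 33°C and 180 rpm in glucose, ammonium nitrate and salts, without lipid or detergent.
3. Prepare 10 mM acid in 10% Tergitol, then warm and filter it. Rewarm the palmitic stock before use.
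4. Dilute the stocks tenfold into minimal medium in a 96-well plate.
5. Include 1% Tergitol, 1% Brij-58 and no detergent, each with and without 1 mM oleic acid, plus mDixon.
6. Inoculate the wells, leaving a cell-free blank for each supplement.
7. Read OD600 hourly for 72 hours at 33°C, subtract the blanks and confirm growth microscopically.

**3. How should she act on the readings?**

If cells grow without lipid, she should wash or starve them further. If only mDixon works and palmitic acid also fails, she should try 2 g/l ox bile in Tergitol or a richer basal medium. If mDixon fails too, she needs a new inoculum. She should discard no acid for failing in one carrier, and build her recipe on an acid and carrier pair that clearly outgrows that carrier alone.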